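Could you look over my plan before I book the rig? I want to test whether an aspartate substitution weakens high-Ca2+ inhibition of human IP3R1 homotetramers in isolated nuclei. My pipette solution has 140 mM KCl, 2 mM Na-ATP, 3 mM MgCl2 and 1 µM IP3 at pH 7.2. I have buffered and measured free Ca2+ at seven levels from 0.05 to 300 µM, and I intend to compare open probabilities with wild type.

The usual approach is to compare Ca2+ curves in millimolar ATP, and its flaw appears when that ATP is mostly free. Without Mg2+, it saturates the receptor and can make a poorly inhibited mutant close like wild type.

Your solution, however, has more Mg2+ than ATP. Most of the nucleotide will be Mg-ATP, leaving roughly 100 to 200 µM free. The free form is what tunes Ca2+ sensitivity, and its EC50 is about 150 µM. You are well short of saturation, so go ahead with your recipe.

1. Record both genotypes across your seven solutions, using the same batches.
2. Find where wild-type open probability falls and concentrate your replicates there. Extend the range if the decline is incomplete.
3. Check that the mutant stays closed without IP3.
4. Fit activation and inhibition separately, and compare their midpoints and plateaus.

Normal activation with greater activity on the falling limb would indicate selectively weakened inhibition. If the curves match, report that you detected no change, along with the uncertainty of your fits.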